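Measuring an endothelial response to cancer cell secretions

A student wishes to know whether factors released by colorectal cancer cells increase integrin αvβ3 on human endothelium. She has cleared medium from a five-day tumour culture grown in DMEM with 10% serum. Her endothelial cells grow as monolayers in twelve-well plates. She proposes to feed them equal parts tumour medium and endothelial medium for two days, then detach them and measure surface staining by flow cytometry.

Go ahead with the equal-parts mixture, and compare it with a control containing the same proportion of DMEM and serum incubated without cells. That control separates the effect of tumour secretions from the effect of changing the base medium. Keep endothelial supplements at the same final concentrations in both.

A dose this high causes trouble when endothelial cells and fibroblasts have assembled into vessels in fibrin and must still carry flow about a week after seeding. Continued sprouting and widening then make perfusion unreliable, so one starts near one-third conditioned medium and judges the dose on the chip. This student's cells are monolayers destined for a cytometer. They have no lumens to keep open and no gel to detach, so that restriction gives her no reason to dilute further.

She should harvest all wells in the same gentle way, gate on live single cells and compare background-corrected median fluorescence across independent experiments. If she wants a dose-response curve, she can include lower and higher fractions, each with its own matched control, provided the cells remain healthy.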